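Fungal mating assays are meant to measure how often cells fuse. They count colonies that inherit a drug resistance from each parent. In species whose nuclei merge early, mutants unable to merge them score poorly despite fusing normally, probably because the products fail to grow.

Saturation-transfer NMR is meant to identify the parts of a sugar chain that touch a protein. It needs sharp spectral lines, and an important contact can broaden beyond detection, probably through exchange between bound and free states. In both methods, an incidental requirement filters the results.

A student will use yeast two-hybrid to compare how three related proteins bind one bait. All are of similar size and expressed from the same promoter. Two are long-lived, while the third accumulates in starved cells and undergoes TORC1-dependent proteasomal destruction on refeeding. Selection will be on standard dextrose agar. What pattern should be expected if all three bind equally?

The candidates differ in a property that the readout needs but is not intended to measure, and such differences masquerade as differences in activity. Protein survival here corresponds to outgrowth after fusion, or to line sharpness. The third protein will probably give weak growth or none, suggesting a specificity that does not exist.

Unlike the earlier cases, this one can be tackled within the same assay. Inhibiting TORC1 is the wrong first move, because colonies depend on it. Instead, spot all three pairs on agar containing the proteasome inhibitor MG-132 at 75 µM, with 0.5% DMSO and 0.003% SDS, which lets an ordinary reporter strain take it up. Compare with matching drug-free plates after three days at 30°C. Support for the recipe is limited, but if degradation is masking binding, the third pair should gain on the negative control.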